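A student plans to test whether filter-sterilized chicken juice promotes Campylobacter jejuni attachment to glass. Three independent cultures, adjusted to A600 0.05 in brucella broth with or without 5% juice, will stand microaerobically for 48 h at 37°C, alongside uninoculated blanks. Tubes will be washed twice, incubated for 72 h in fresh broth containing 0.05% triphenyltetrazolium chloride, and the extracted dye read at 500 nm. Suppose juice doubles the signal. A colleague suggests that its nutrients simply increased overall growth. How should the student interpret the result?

The dye reports respiring cells that remain on the glass after washing. Because both sets of tubes receive the same fresh broth for staining, any nutritional advantage must arise mainly during the first 48 hours. The colleague's mechanism is possible in principle, since a denser culture could leave more cells on the wall without any change in their tendency to attach.

To explain the whole result, however, the juice would have to roughly double the population, assuming that attachment scales with cell number. Brucella broth already contains about 20 g of peptones per litre, plus yeast extract, and is rich in the amino acids that C. jejuni uses. A 5% addition of exudate supplies, as a rough estimate, a few grams of mostly intact protein per litre, with some lactate and iron. These could help growth modestly, but a static microaerobic culture is also constrained by oxygen delivery, which juice does not improve. A doubling of yield is therefore unlikely. By contrast, that much protein is far more than is needed to coat glass and change how cells adhere to it.

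Juice residue might also contribute colour, but washed, cell-free material should reduce little tetrazolium compared with living bacteria, and uninoculated blanks containing juice would reveal it.

The student should interpret the doubled signal as more viable biomass attached to the glass, most likely because juice promotes attachment or biofilm formation. It need not mean exactly twice as many cells, given the long staining incubation. Viable counts of the suspended cells in both media, during growth and at 48 hours, would answer the colleague directly. They will probably be similar, and only an increase approaching twofold would make general growth a sufficient explanation.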